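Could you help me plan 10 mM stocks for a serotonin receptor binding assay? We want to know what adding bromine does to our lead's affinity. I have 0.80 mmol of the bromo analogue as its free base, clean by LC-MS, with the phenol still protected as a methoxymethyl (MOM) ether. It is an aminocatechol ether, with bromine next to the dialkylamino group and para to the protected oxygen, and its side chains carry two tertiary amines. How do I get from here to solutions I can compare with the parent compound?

Most people would first remove the MOM group with methanolic HCl and weigh out the salt. That could spoil your comparison. On such an electron-rich ring, HCl can both remove bromine and replace it with chlorine, so your stock could contain the parent compound and a chloro analogue that is hard to separate.

The likely cause is protonation at the carbon bearing bromine, after which halide carries the bromine off. Chloride produces a chlorinating mixture, whereas bromide produces Br₂, which can restore your compound. Use HBr, generated as follows.

1. Take 0.10 mmol for a pilot, since the evidence for this procedure is narrow and the mechanism is unproven. Exclude chloride sources and electron-rich scavengers, which could trap bromine permanently.
2. Dissolve it in 1 mL of dry methanol and cool to −60 °C.
3. Slowly add 30 µL of acetyl bromide, about 4 equivalents. HBr forms exothermically.
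4. Stir cold for 30 minutes, then at room temperature for about 12 hours, and confirm conversion.
5. Evaporate under vacuum, without aqueous workup, to obtain the hydrobromide.
6. Examine the crude by LC-MS. Counting down from the product's ⁷⁹Br ion, the debrominated compound is 78 units lower with no halogen pattern, and the chloride is 44 lower with a 3:1 isotope pair. Proton NMR can miss the chloride because its aromatic splitting matches the product's.
7. If the pilot is clean, treat the remaining 0.70 mmol with 0.21 mL of acetyl bromide in 7 mL of methanol in the same way, and check again.
8. Determine the salt composition by elemental or halide analysis. The aniline can also be protonated, so you may have a trihydrobromide.

Your formula weight is that of the deprotected free base plus 80.91 per HBr. For each millilitre of 10 mM stock, weigh out that formula weight divided by 100, in milligrams.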